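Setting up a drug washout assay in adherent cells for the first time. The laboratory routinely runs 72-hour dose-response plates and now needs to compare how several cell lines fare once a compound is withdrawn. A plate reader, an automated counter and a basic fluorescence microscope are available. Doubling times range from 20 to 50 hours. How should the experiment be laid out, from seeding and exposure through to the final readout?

I would treat for a fixed time, wash, and follow regrowth by cell counts, comparing each line with its own count at washout. Run three arms: vehicle, continuous drug, and washout. Use roughly 1, 3 and 10 times each line's IC50 from your existing plates, plus one concentration shared by all lines. Include triplicate wells and repeat on three occasions.

Seed 24-well plates, one per time point, at about 5,000 to 10,000 cells per well for fast lines and 15,000 to 20,000 for slow ones. Pilot these densities first, since overgrowth is the usual problem. Let cells attach overnight, count a baseline plate, and treat for 72 hours to match your existing data, keeping DMSO constant at 0.1% or less. If the compound acts on dividing cells, add a comparison with exposure lasting two doublings per line.

At washout, rinse gently twice with warm medium, incubate in fresh medium for 30 minutes, and change it again. Wash every arm identically, returning drug to the continuous wells. To check for carryover, transfer medium collected from washed wells a few hours later onto untreated cells.

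Count with trypan blue at washout and on days 2, 4, 7 and 10, extending to day 14 for slow lines. Feed every two to three days. Vehicle wells will fill early, so take their growth rate before 80% confluence. Where cells are too sparse for the counter, fix and count Hoechst-stained nuclei. ATP or resazurin assays suit larger screens, but enlarged, arrested cells can inflate the signal.

Plot log2 cell number against time, and report the delay before regrowth, in untreated doubling times, and the regrowth rate relative to vehicle. This stops slow lines from looking falsely sensitive. To distinguish general recovery from a few survivors taking over, also replate 500 viable cells per 6-well at washout and stain colonies with crystal violet after two to three weeks.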